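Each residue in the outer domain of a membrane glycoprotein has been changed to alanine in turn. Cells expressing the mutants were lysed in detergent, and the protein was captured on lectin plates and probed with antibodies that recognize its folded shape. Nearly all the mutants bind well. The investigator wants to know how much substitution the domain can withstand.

Every molecule measured here first passed through detergent and a lectin. In the linear range, signal is roughly background plus a constant times the amount presented times the fraction displaying the epitope. Subtracting mock removes background, and dividing by wild type removes the constant:

Percent binding = 100 × (mutant − mock)/(wild type − mock).

Amount still contributes, so set aside mutants whose tag signal is below about 40% of wild type. Global misfolding should disturb several independent sites, so flag mutants when all conformational antibodies fall below 50%.

The remaining fraction, however, describes only the molecules presented. If extraction alters a mutant's epitopes, or capture favors its better-folded molecules, normalization cannot cancel that effect. These mechanisms are unproven, but ELISA can flag far fewer mutants than cell staining.

It follows that tolerance needs testing on membrane-associated protein. Repeat the titrated panel by flow cytometry of fixed, permeabilized cells, with identical cutoffs. Include the ELISA passes, since any missed defects lie among them. Compare by mutant and region, and check reproducible disagreements against surface delivery, because neither format is ground truth.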